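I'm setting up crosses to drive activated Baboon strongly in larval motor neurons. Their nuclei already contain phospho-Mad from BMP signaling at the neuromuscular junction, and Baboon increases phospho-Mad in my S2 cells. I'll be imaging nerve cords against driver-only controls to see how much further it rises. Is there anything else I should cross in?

Yes, add a transgene for Wit, the type II receptor these neurons need for BMP signaling. Baboon can also use Wit and might monopolize it, so your nuclei could get darker. Resting S2 cells have too little BMP activity to expose that cost.

Write down two predictions, one for the phospho-Mad Baboon makes and one for the native signal it displaces. Then compare driver alone, Baboon, Wit, and Baboon plus Wit. A drop reversed by Wit suggests titration, though Wit could also be boosting Baboon itself.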